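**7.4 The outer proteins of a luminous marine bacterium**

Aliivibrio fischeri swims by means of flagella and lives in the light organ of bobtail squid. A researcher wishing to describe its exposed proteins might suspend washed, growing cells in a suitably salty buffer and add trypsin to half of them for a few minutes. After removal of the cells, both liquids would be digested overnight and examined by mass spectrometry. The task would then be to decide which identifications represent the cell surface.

The natural first move is to cross off everything found in the untreated half. This assumes that secreted proteins reach both samples equally. In live Salmonella enterica, that assumption fails: FlgM and, in some strains, Sip proteins appear after brief trypsin shaving but are undetected in digested controls, for reasons still unexplained. The pattern is not established for A. fischeri, but if it holds there, subtraction would label secreted proteins as surface proteins regardless of their location.

The researcher should therefore sort the hits by annotation into surface-anchored, secreted and cytoplasmic groups, watching ribosomal proteins and elongation factor Tu for signs of lysis. Known secreted proteins are then compared between the halves. Those recovered in similar amounts can be subtracted as usual. If neither half contains any, the comparison says nothing until the strain is shown to secrete them.

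Secreted proteins found only with trypsin should be reported as showing protease-dependent recovery. Confirm surface candidates by a separate technique, such as immunolabelling of intact cells, before describing them as exposed.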